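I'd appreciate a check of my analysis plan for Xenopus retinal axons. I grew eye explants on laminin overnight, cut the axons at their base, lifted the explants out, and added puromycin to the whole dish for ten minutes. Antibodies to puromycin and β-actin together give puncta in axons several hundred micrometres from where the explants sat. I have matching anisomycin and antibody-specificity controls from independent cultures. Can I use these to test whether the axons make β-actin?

Yes, your design answers that question. Whole-dish labelling is ambiguous when axons remain attached to cell bodies, which may export tagged protein even during a brief pulse. Your explants were gone before puromycin arrived, so that source is absent and compartment-specific labelling is unnecessary.

Measure puncta per axonal area in comparable regions, average within each culture, and compare against the anisomycin dishes. If the signal exceeds that background and your specificity controls are clean, conclude that these axons synthesise β-actin.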